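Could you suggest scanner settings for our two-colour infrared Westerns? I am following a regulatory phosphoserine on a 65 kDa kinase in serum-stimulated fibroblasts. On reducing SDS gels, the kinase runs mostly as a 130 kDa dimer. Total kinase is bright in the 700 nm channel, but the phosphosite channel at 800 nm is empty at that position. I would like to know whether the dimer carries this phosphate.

Most people would turn up the scan intensity or add more antibody. Neither helps if the epitope is buried. An SDS-resistant dimer can admit one antibody and exclude another, so your bright total channel does not validate the empty one.

Separate the subunits before scanning again. Divide a stimulated sample equally, prepare one aliquot normally, and hold the rest in reducing 2× SDS loading buffer at 95°C for 5, 15, 30 or 60 minutes. These times are only starting guesses. If the kinase fragments or aggregates, go cooler for longer.

Use the 700 nm channel to find the shortest incubation that moves nearly all the protein to 65 kDa, making sure that band actually gains signal. Then read the monomer at 800 nm beside the normal aliquot and a phosphorylated positive control.

Phosphosite signal that appears as the dimer comes apart supports masking. Nobody knows how common this is, so that comparison is your test. A blank counts only if dissociation and the control both worked.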